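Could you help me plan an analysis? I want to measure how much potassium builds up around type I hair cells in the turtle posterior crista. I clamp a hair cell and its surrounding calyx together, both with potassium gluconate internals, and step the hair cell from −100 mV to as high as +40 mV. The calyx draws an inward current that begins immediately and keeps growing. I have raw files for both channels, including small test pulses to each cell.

First establish where the potassium comes from. If the hair cell seal gives way, positive commands push K+ directly from the pipette onto the calyx. This can generate both your immediate and your growing current, and glutamate blockers would not expose it. Work through every block, trusting the first three checks most.

1. With leak subtraction off, divide the hair cell's holding voltage by its holding current. You want more than roughly 100 MΩ. Drawing −10 nA at −100 mV means 10 MΩ, nearly a bare pipette.

2. Examine ±10 mV pulses around −100 mV for membrane capacity transients. A square current, rising as quickly as your filter permits, means the cell is lost.

3. Plot the offset-corrected presynaptic current-voltage relation. Require nonlinear activation, with tails in the traces. A line through the origin signals failure. Size alone misleads, because healthy hair cells can conduct almost as much as failed electrodes.

4. Compare the calyx's on and off jumps. Symmetry suggests ejection. Real responses build gradually, fall abruptly, then decay in several phases.

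5. Fit the slow relaxation after a +10 mV step to the calyx itself. Agreement with the evoked time constant within about 10% also suggests ejection.

Discard failed blocks. For the rest, correct voltages for series resistance and take the hair cell's end-of-step (ss) and immediate tail values. Compute G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. Accumulation should move Erev positive as outward current increases.

In separate pairs, put 15 mM 4-aminopyridine and 30 mM TEA in the hair cell pipette, which should almost eliminate evoked currents in both cells. Calyx action currents mirrored instantly in the hair cell would support fast coupling.

These cutoffs rest on limited mouse recordings, with ejection inferred, and partial failures can be subtler. Compare sweeps before and after a seal loss in your turtle tissue.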